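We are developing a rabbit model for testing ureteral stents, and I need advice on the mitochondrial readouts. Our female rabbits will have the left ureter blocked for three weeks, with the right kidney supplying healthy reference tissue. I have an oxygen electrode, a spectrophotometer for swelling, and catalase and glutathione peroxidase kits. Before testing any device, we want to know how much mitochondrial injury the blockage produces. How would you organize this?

Your reference kidney will have spent three weeks doing extra filtration in an injured rabbit, sharing its blood with the blocked organ. In mice, mitochondria on that side can be substantially impaired after two weeks. The evidence is thin and may not carry over to female rabbits at your time point, so you need to measure it.

1. Add rabbits that undergo the operation without blockage, and collect their kidneys at three weeks too. This matters more than any assay detail. Prepare sham, right and blocked cortex side by side, and match protein concentrations.
2. Estimate blocked minus sham as your measure of injury. Also estimate right minus sham and the within-rabbit difference, each with a confidence interval. Because blocked − right = (blocked − sham) − (right − sham), two kidneys that each lost half their capacity would appear unharmed. Accept the right kidney as healthy only when its interval against sham rules out a meaningful change.
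3. Repeat that judgment for every readout. Run the electrode with pyruvate plus malate and with succinate plus rotenone, as one can miss a defect the other reveals. Check both enzymes too, since a rise on the right would resemble a loss on the left.
4. Keep the raw 520 nm absorbances and present them beside (initial − final)/initial after calcium. A preparation that starts out swollen may change little and seem resistant once normalized.
5. Include cuvettes with EGTA and with cyclosporin A before attributing low absorbance to permeability transition, because differences in purity alter light scattering. Compare yields as well, bearing in mind that damaged mitochondria can give a normal yield.

These assays will describe isolated mitochondria without proving swelling in the rabbit or its cause. If shams are omitted, matching sides support only "no difference detected between kidneys." You would need fresh animals, including concurrent shams, to tell absent injury from injury on both sides.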